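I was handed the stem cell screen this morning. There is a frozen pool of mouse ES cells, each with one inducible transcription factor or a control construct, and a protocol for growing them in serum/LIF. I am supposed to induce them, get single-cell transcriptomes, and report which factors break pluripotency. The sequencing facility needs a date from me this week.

What do I need on harvest day? Each factor must have changed its cells, and enough of those cells must still be there. Strong factors meet the first condition within 12–24 hours, LIF notwithstanding. The second gets harder daily, because responding cells slow down and die while unchanged cells keep doubling. Their relative share goes roughly as exp(−Δr × t), with Δr the net growth deficit. Waiting would discard exactly what I am looking for, even if most barcodes still turned up.

So I will book for 24 hours after induction. Spare money can go toward 72 hours for the slow responders, with the early calls left standing.

I cannot assume our line and inducer are that quick, as the evidence is slim. I will try known strong and weak factors in their own wells, checking markers, numbers, and death at 12, 24, 48, and 72 hours, and take the earliest clear response.

My results table needs a cell count column, and anything fading gets its own retest. Claims about commitment must wait for an inducer washout and a day 7 profile.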